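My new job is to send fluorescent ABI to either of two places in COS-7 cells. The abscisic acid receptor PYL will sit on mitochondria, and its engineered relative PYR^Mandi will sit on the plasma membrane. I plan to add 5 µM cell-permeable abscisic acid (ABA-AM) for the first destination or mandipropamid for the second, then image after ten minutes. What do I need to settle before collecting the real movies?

The natural first move is to try each ligand on its own receptor and call them independent. But micromolar ABA-AM weakly activates PYR^Mandi too, so some ABI would reach the plasma membrane. I'll express each anchored receptor separately with ABI and compare vehicle, intended ligand and wrong ligand at my working dose and time. If ABA-AM leaks, I'll first try 200 nM, a starting point with no guarantee, and check that enough mitochondrial recruitment survives. I'll collect the movies once selectivity also holds with both receptors present.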